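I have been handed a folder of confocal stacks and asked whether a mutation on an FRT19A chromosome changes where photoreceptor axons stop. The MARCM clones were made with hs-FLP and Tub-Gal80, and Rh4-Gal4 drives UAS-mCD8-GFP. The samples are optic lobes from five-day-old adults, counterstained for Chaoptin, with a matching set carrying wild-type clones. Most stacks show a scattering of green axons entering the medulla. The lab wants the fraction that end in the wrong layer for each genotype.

Before counting, I need to decide whether a green axon can be taken as a clonal axon. I know of a case where it cannot. In larval eye-brain preparations with GMR-Gal4, Bolwig's nerve expresses GFP despite Tub-Gal80. Even an animal without clones shows a bundle running through the optic stalk and past the lamina, and counting it adds a false projection to each hemisphere. With that material I would find the nerve first, exclude it and trace everything else back to the disc.

These, however, are adults labeled with Rh4-Gal4, which marks a subset of R7 cells. The larval photoreceptors that survive into the adult as the eyelet do not express Rh4, so their axons are not a concern either. I have no such bundle to exclude, and ordinary scoring will do.

1. I will have a colleague code the filenames so that I score without knowing the genotype.
2. I will check that each stack is deep enough and well enough oriented to show the medulla layers, using the same standard for both sets.
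3. I will use the Chaoptin channel to locate M3, where R8 normally ends, and M6, where R7 normally ends.
4. I will follow every green axon down its column and record whether it stops short of M6, ends there or continues beyond it. Axons that leave the imaged volume will be marked as unscorable.
5. For each fly, I will divide the number of axons ending outside M6 by the number scored.
6. I will decode the files and compare mutant and wild-type clones, treating each fly as one replicate.

Removing one projection per lobe here would only throw away real R7 data. Every scorable green axon goes into the count, and I can start as soon as the files are coded.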